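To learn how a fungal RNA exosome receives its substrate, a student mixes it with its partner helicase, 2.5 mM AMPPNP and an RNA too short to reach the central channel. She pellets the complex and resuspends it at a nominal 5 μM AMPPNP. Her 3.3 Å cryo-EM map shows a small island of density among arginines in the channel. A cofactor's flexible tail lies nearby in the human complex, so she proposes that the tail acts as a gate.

1. What could her quick assignment get wrong? It could turn leftover AMPPNP into a gating mechanism. Empty RNA channels may retain nucleotide from concentrated assembly mixtures despite pelleting and dilution.

2. What should she try first? If the island is unconnected and matches a mapped nucleotide in size, she should fit AMPPNP, checking base stacking and phosphate contacts, then compare other additives using half-maps.

3. What would a good fit justify? She could report probable retention from reconstitution at 2.5 mM, claiming no function. Precedent is slight, so she should test by leaving out or replacing AMPPNP.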